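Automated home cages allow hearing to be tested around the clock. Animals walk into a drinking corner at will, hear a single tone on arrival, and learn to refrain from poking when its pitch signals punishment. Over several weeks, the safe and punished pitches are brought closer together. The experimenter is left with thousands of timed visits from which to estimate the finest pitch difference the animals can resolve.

The usual analysis treats every pokeless visit as deliberate withholding, although many fleeting visits are probably not attempts to drink. This inflates false alarms (withholding to the safe tone), lowers the sensitivity index d′ and makes thresholds too high.

Instead, make a histogram of safe-visit durations. If brief, pokeless visits form a distinct peak, place a cutoff just beyond it before scoring. Drop all shorter visits, whatever the tone or response, and keep longer pokeless ones. Present thresholds with and without this exclusion, since a rapid departure sometimes means the animal recognised the punished tone.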